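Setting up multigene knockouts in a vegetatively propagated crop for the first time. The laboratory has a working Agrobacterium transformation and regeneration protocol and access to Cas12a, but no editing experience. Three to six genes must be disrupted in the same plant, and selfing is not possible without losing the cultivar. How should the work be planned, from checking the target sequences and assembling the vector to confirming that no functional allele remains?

Use one construct with two validated guides per gene, and aim to disrupt every allele in the primary transformants. Allow roughly 12 to 18 months, and expect that five or six genes may need two rounds.

1. Establish ploidy and gene copy number, then sequence the targets in your own cultivar. Record variants that distinguish the alleles, as you will need to account for each later.

2. Design three or four guides per gene, with TTTV PAMs and spacers of about 23 nucleotides matching every allele. Target early shared exons or essential domains, and check for off-targets.

3. Choose an intron-containing, temperature-tolerant LbCas12a, such as the D156R variant, under a promoter proven in your crop. Have each guide synthesised with its own flanking hammerhead and HDV ribozymes, join the units by Golden Gate assembly under a separate strong Pol II promoter, about six per array, and sequence the finished plasmid. Although Cas12a processes compact arrays itself, one with ribozymes only at its ends can leave more alleles unedited, even with a strong promoter.

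4. Test the guides in protoplasts, callus or hairy roots and keep the best two per gene. This is the step most worth your time, because the weakest target limits the whole project. Individual ribozymes can help in rice but are not better everywhere, so also compare your cassette with a compact array of the same spacers in stably transformed tissue. A separate phytoene desaturase construct provides a visible control.

5. Generate 50 to 100 independent events if feasible, with unedited regenerants as controls. Periods at 28 to 30°C during callus growth can improve editing if the tissue tolerates them.

6. Screen by deep amplicon sequencing. Require a frameshift or disabling deletion in every allele, with no wild type reads above background. Treat small in-frame deletions as functional, and investigate missing alleles by long-range PCR or a copy number assay.

7. Exclude chimeras by retesting several leaves and roots after two propagation cycles. Confirm loss of protein or activity where possible, and keep three independent lines to distinguish knockout effects from somaclonal variation.

If functional alleles remain, regenerate again from the best line, or retransform it with new guides and a second marker. Decide at the outset whether the product must be transgene-free, since you cannot segregate the T-DNA away. That would call for transient expression or ribonucleoprotein delivery, with considerably more screening.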